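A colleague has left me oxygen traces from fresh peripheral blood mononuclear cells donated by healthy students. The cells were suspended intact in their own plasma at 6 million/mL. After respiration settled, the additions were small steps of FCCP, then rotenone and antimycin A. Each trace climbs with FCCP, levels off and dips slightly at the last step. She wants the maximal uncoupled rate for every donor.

Is taking the peak safe here? It misleads when choosing digitonin for these cells: the biphasic titration with succinate and ADP peaks at a dose that pushes uncoupled capacity below ADP-stimulated capacity. That calls for full runs to find where both agree and remain high.

These cells were intact, however, and received no detergent, so there is no permeabilization dose to validate. The plateau and dip show that FCCP bracketed its optimum. I will take each highest stable rate, subtract the residual after rotenone and antimycin A, and report it per million cells.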